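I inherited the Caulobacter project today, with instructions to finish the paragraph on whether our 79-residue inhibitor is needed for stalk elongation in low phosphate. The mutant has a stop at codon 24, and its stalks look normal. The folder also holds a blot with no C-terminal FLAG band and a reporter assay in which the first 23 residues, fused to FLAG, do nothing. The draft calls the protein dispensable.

Most people would first repeat the fragment assay with another tag, and I am tempted too. But any tag is a large addition to 23 residues. Both fusions could be dead while the mutant's bare peptide works perfectly, unseen on the blot. The evidence for such behavior is slim, but nothing in this folder excludes it.

What I need is an allele that makes no peptide. A stop at codon 2 would barely change the RNA, though I must also look for downstream in-frame starts and remove them. Then I will run the reporter with that null, wild type, the untagged codon 24 allele and empty vector together.

From normalized readings I will work out (null − mutant)/(null − wild type). Near zero would support lost inhibition. Around one or higher would mean we have been measuring stalks in cells with a working inhibitor.

Either way, the null goes into low phosphate. Normal stalks would justify "dispensable" for that condition, while short ones would call for rescue with the untagged fragment. Today I am changing the word to "unresolved."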